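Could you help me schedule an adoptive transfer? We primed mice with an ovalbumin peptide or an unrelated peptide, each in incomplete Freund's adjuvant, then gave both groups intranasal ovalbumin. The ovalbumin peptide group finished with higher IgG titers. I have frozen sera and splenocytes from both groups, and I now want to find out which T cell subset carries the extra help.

First establish that there is extra help. An unrelated peptide can cut later titers to about a third, even if it lacks homology and seems nonimmunogenic after priming. Evidence on this is limited, so test yours.

1. Repeat the full regimen with both peptide groups and a concurrent group primed with adjuvant alone.
2. Compare log10 titers using ANOVA with Tukey intervals.
3. Proceed with transfers if the ovalbumin peptide beats both other groups. If it matches adjuvant alone while the control falls below, investigate suppression instead. If the intervals are wide, resolve that before transferring cells.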